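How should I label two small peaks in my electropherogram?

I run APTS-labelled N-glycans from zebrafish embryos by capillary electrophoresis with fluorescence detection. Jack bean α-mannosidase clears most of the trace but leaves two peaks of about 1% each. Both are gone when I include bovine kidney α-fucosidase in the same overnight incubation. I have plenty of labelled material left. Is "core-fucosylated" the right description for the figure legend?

Best answer: You have not yet shown that they contain fucose. Kidney fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, and overnight that trace appears sufficient to remove the shield. Mannosidase then degrades the glycan, so a fucose-free peak can behave exactly as yours did. This happens in the tube, whatever separation follows.

Run four aliquots: untreated, glucosaminidase only, mannosidase only and fucosidase only. A peak that moves with glucosaminidase and at least partly resists mannosidase has terminal GlcNAc. It could have fucose too, so obtain its composition by mass spectrometry, where fucose contributes 146.06 Da and GlcNAc 203.08 Da. Worry about linkage only if fucose is there.

The contaminant explanation is likely rather than proven, and lots differ. Read your certificate, then incubate a fucose-free, GlcNAc-terminated standard with your fucosidase at the same substrate amount, dose and time. If it loses GlcNAc, switch to recombinant enzyme.

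For now, write "mannosidase-resistant, possibly GlcNAc-terminated; fucosylation not established."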